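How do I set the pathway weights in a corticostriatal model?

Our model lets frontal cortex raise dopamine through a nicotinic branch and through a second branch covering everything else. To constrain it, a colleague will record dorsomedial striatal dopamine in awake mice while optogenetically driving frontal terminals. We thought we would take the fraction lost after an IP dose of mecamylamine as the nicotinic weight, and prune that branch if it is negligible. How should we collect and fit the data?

Change the drug experiment before fitting anything, or you will probably prune a real branch. At 10 mg/kg, injected mecamylamine barely touches this response, so your weight would come out near zero. Infusion at the recording site takes away about 60%. A visual positive control won't protect you, since the same injection more than halves visually evoked dopamine.

Ask your colleague to use a combined optical fiber and drug cannula. They should stimulate every 30 seconds through a 7.5-minute baseline, begin mecamylamine at 2 µg/µL and 0.06 µL/min, and resume recording about 10 minutes into the flow. Every mouse also needs an equivalent saline session.

For each session, calculate R as the mean response after infusion begins divided by the baseline mean. The saline-corrected fraction lost is 1 − R(drug)/R(saline).

That measures sensitivity to local mecamylamine, and incomplete block or off-target action could separate it from the true nicotinic share. Keep the branch, fit the infusion data, and show how the weight changes across plausible degrees of block.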